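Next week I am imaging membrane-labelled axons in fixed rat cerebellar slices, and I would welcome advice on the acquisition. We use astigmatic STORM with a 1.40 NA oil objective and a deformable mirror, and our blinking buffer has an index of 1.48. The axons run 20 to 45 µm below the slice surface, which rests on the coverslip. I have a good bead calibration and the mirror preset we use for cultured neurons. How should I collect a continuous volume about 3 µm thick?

The ellipticity that encodes z fades with depth, even after adaptive correction in a buffer as close to oil as yours. Higher-order spherical aberration remains and rounds the spots. Your culture preset could therefore give thin slabs that will not join. A new calibration alone cannot rescue them, since axial error is the uncertainty in wx − wy divided by its slope against z. You must keep that slope up by applying more astigmatism deeper in.

Prepare the amplitudes before the session.

1. Take your coverslip curve of wx − wy against z as the reference.
2. Calculate point spread functions, ideally with a vectorial model, for depths d from 20 to 45 µm. The mismatch path error is W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here ns is 1.48, ni is your oil index, NA is 1.40, and ρ runs from 0 to 1 across the pupil.
3. Refocus each one and subtract just the modes you correct, preserving all higher orders.
4. Sweep the added astigmatism, run the spots through your localization software, and tabulate the amplitude closest to the reference at each depth. Another laboratory's values may not suit your optics.

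Then, at the microscope, proceed as follows.

5. Measure the axon's depth, pre-correct spherical aberration and optimize on the blinks. REALM needs roughly 300 frames and handles up to about 1 rad RMS.
6. Add the tabulated amplitude. Confirm that spots elongate along perpendicular axes above and below focus, and that stage steps are recovered after scaling for focal shift.
7. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge.

Axons should look hollow and line up between planes, although that does not prove their diameters are accurate. Stay within about 50 µm, beyond which background tends to defeat both correction and detection.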